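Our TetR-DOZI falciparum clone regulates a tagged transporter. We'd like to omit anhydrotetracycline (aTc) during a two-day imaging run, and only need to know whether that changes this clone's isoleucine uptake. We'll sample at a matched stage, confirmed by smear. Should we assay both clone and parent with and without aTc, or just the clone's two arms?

Best answer: Most people would worry about developmental differences, but your stage matching covers those.

The subtler issue is using an engineered culture as the reference, since a defect present on both sides cancels out. TetR-DOZI lines can transport poorly on aTc while growing well, probably from incomplete rescue. Equal arms can then mislead someone into calling normal protein levels unnecessary.

That error requires a claim about normal parasites, and you aren't making one. Your clone may well be impaired, but its performance on aTc is exactly the baseline you care about. No parental value could change whether omission alters it.

Use the two arms. Measure initial uptake per cell after two days in independent cultures, and report the ratio with its confidence interval. If that excludes any change large enough to matter for your imaging, omit the aTc.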